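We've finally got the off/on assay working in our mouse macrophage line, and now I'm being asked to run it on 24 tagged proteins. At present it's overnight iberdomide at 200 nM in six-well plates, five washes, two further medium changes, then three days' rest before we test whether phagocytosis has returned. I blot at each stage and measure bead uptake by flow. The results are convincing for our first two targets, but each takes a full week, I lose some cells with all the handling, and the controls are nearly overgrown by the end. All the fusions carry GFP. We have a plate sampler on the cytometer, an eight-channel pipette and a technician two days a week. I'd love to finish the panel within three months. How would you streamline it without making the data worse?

I'd cut the iberdomide to about 10 nM, move to 96-well plates and replace most blots with GFP flow. Excess drug probably drives both the washing and the long recovery. After 100 nM or more, super-degron-tagged GFP can return and then fall again despite an extra wash, whereas 10 nM depletes almost as fast and lets much of it return within hours.

Your fusions may differ, so spend two weeks optimising with your two established targets. Try 1, 3, 10, 30 and 200 nM for six hours or overnight, choosing the mildest treatment that reproduces both depletion and the phagocytosis defect. Compare your current washout with three gentle washes in warm complete medium plus one later change. Read GFP at 3, 6 and 24 hours to catch a relapse, and phagocytosis at 24, 48 and 72 hours, since protein recovery may be partial. If recovery reverses or stalls, lower the dose first, then try replating into fresh plastic.

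Then run six targets weekly, checking that each degrades at your chosen dose. Three independent runs would take twelve weeks at that pace, so do two across eight weeks and reserve the remaining time for hits and ambiguous results. Use separate off and recovery plates, with triplicate wells, identically washed vehicle controls, treated parental cells and one established target. Seed recovery plates more sparsely to prevent overgrowth.

Use far-red beads to read uptake alongside GFP, with a viability dye and a cytochalasin D control for surface binding. Blot only hits and fusions too dim for flow. If harvesting leaves fewer than about 5,000 live events per well, use 48-well plates.

Seed and dose the cells yourself, and book the technician for the washout and recovery assay days.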